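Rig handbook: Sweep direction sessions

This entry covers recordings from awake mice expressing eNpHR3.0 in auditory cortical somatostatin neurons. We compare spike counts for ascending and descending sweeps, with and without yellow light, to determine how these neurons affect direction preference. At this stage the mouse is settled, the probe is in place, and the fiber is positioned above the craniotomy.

1. Record spontaneous and sweep-evoked activity before illuminating, because you cannot recover this reference later.
2. Increase brief pulses from dim, without sound, watching spikes, because brightness alone doesn't indicate suppression.
3. Hold the first intensity that clearly elevates firing. Stronger silencing, even during setup, can abolish responses and cause irreversible bursting, compromising control trials too.
4. Recheck light-off rates, bursts, and responses after calibration and before finishing. The danger is unquantified and other labs' findings vary, so test your preparation. Lasting changes leave a null unresolved.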